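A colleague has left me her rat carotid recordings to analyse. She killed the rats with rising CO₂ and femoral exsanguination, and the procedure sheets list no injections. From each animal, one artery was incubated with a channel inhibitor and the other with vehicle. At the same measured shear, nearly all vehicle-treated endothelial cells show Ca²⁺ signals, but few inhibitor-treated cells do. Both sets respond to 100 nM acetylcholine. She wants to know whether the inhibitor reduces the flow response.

Cells that ignore flow but respond to acetylcholine make me look at how the animals died. Some pentobarbital formulations, notably Pentoject, can produce that pattern in rat carotids, and it persists after washing. These rats were killed with CO₂ and had no injections, so that cause is absent. The vigorous flow responses in the vehicle arteries agree with this. I have no reason to request extra animals or a comparison of euthanasia methods.

I will do the ordinary paired analysis. I will apply one response threshold to every recording, calculate the percentage of cells responding to flow in each artery, and subtract the vehicle value from the inhibitor value for each rat. Then I will report the mean difference and its confidence interval, counting rats as the replicates. The acetylcholine percentages will go alongside as a separate result.

If the numbers bear out what the recordings show, I will tell her that the inhibitor reduces flow-evoked Ca²⁺ signalling while leaving the cells able to respond to applied acetylcholine.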